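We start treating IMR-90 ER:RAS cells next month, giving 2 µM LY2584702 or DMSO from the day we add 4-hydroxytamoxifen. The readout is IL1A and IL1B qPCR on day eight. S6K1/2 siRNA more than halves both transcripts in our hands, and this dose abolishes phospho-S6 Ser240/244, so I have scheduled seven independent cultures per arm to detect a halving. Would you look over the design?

Expect far less than a halving. LY2584702 lowers these transcripts only slightly despite blocking S6 phosphorylation, and silencing either kinase reduces cytokines while hardly affecting phospho-S6. Your blot establishes only that the drug is active.

Design for a 20% fall, treating that as a judgment call. With a within-group standard deviation of 0.5 cycles, you need about 48 cultures per arm for 80% power at two-sided α = 0.025. Splitting each induction between treatments may reduce that. Otherwise, aim to exclude a large effect with a confidence interval, keeping the siRNA as a positive control.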